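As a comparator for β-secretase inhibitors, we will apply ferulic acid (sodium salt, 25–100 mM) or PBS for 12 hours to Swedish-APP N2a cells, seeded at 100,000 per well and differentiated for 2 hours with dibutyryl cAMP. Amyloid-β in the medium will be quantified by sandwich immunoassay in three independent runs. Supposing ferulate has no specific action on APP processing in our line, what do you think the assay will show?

The immunoassay measures the amyloid-β that accumulates in the medium, which depends on how many cells survive and how well they make and secrete protein, as well as on APP cleavage. The comparison with PBS isolates processing only if the treated cells stay healthy.

At these doses, that is unlikely. Ferulic acid is usually applied to cells at micromolar concentrations, and 25–100 mM is roughly a thousand times higher. As the sodium salt, it adds roughly 50–200 mOsm to medium of about 300 mOsm, unless the medium is adjusted. Twelve hours of that osmotic load, together with so much phenolic compound, should suppress protein synthesis and trafficking and, towards the top dose, detach or kill many cells. The PBS wells share none of this stress, and three independent runs would simply reproduce it.

First check whether micromolar was intended. Otherwise, retest at about 1–100 µM, with cell counts and a viability assay alongside. If you keep the high doses, add osmotically matched NaCl controls. Measuring sAPPα and sAPPβ would also help, since β-secretase inhibition lowers sAPPβ selectively, whereas sick cells tend to release less of both.

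As designed, the assay will most likely show a dose-dependent fall in amyloid-β, probably a steep one at 100 mM, that resembles secretase inhibition but is caused by injured and dying cells.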